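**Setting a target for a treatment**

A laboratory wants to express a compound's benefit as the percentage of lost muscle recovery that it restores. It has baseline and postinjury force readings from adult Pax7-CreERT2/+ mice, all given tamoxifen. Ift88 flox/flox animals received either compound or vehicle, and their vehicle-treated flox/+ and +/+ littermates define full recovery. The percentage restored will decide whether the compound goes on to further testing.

Such data come from crosses that yield heterozygotes alongside the desired genotypes. With one Ift88 copy deleted, muscle stem cells can lose cilia and regenerate less well, so including these mice shrinks the apparent deficit and inflates rescue. Calculate rescue as 100 × (treated knockout − vehicle knockout)/(control − vehicle knockout), using baseline-normalized force and only Cre-positive +/+ controls. If pooling removed a third of the denominator, a true 50% rescue would read as 75%. The heterozygote shortfall is not well quantified, so examine that group separately.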